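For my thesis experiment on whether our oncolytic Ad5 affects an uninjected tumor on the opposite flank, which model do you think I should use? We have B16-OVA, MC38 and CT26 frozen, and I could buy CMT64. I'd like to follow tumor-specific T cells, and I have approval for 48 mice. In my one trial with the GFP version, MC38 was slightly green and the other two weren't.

I'd use bilateral MC38 in C57BL/6 mice. It responds well to immunotherapy, and you can follow tumor-specific CD8 cells with p15E and Adpgk tetramers. MC38 stocks differ, so confirm the Adpgk mutation before ordering that one. Expect little viral replication, meaning you'll mainly be testing whether local infection triggers systemic immunity. Don't rule out the two dark lines, though. Infection in mouse cells can stall after early genes such as E1A, giving no GFP or killing, yet the tumors may still respond through the immune system.

First, infect all three lines at 0, 10, 100, 300 and 1,000 infectious units per cell, with A549 as a positive control. Blot for E1A from your therapeutic virus at 24 and 48 hours, including an immediately washed sample to control for carryover, and keep any line with new E1A. Measure GFP by flow at 48 hours and killing at day 5 to see what else each can model. At MOI 100, also check whether MHC I and CD80 rise on live cells, without gating on GFP.

Use six mice to pilot tumor take and look for a response in injected tumors, which E1A alone doesn't guarantee. Split the other 42 into three groups of 14, receiving vehicle, a nonreplicating Ad5 or your virus. In each, follow nine for growth and harvest five about a week after the last dose for both tumors, draining nodes and spleen. Distant effects are often modest, so if pilot growth is very variable, drop the nonreplicating arm for larger groups.

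Implant 500,000 cells on the treatment side and 250,000 opposite. Randomize when the larger tumor reaches 50 to 100 mm³, then give about 1 × 10⁹ PFU in 30 to 50 µL every other day for three doses. Make uninjected tumor growth your primary outcome, and check your combined tumor burden limit, which will set your observation window. Include an adenoviral peptide in the T cell assays, as much of the response will be antiviral.

Buy CMT64 if none of your lines expresses E1A or replication is central to your thesis, since it supports some Ad5 production, though it's less immunogenic and has fewer established T cell reagents. B16-OVA is a good alternative if it expresses E1A, even with no GFP, and I'd choose it if you want SIINFEKL tetramers or OT-I tracking.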